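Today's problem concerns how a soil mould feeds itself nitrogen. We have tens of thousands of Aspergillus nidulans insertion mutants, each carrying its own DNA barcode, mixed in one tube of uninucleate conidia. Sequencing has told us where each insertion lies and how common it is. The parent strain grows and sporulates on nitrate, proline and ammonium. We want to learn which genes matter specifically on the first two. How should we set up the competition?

Put spores on agar, and count barcodes in the next generation of spores. You may be tempted to shake flasks, as with yeast, but mycelial harvests can give almost unrelated replicates, with correlations around 0.1. New conidia can bring that to roughly 0.6. One unproven explanation is that chance head starts persist in hyphal networks, while spores separate nuclei into units you can mix.

Collect fresh conidia from supplemented rich agar and save some as your reference. Spread the rest on replicate nitrate, proline and ammonium plates. Once new conidia mature, harvest and thoroughly mix each replicate before extracting DNA.

A gene's fitness is the average log2 ratio of its barcodes' final to reference relative abundances. Won't poor sporulators score badly? They will, but on ammonium too. So demand fitness below −1.5, and more than three standard errors below zero, against both the starting sample and ammonium.

These expectations rest on thin evidence from another species. Check replicate correlations and known nitrate-assimilation mutants in a pilot before scaling up.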